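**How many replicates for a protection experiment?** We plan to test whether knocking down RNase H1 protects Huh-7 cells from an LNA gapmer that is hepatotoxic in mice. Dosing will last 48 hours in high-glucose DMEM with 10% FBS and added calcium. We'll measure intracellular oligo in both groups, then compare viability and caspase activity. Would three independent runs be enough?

**Best answer**

Unequal delivery is the obvious objection, but measuring intracellular oligo takes care of it.

My concern is that you are seeking protection in cells under little strain. Where a defect costs nothing, preventing it gains nothing. A heat-sensitive fungal mutant can be indistinguishable from its parent at 37°C, although it fails at the 38°C that mice approach nightly.

Abundant glucose is your permissive temperature. It probably lets hepatoma cells ride out gapmer injury to mitochondria by using glycolysis. With little death to prevent, you could wrongly decide that RNase H1 is irrelevant, and extra replicates would be an expensive way to chase so small a signal.

Widen the response before choosing a number. Gapmer toxicity that is weak in glucose can be much clearer in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Pilot up to 2–3 µM for two to five days, alongside a tolerated oligo, since toxicity is only emerging at 48 hours. Normalize each group to its own gapmer-free wells in that medium, then calculate replicates from the pilot's effect size and between-run variation.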